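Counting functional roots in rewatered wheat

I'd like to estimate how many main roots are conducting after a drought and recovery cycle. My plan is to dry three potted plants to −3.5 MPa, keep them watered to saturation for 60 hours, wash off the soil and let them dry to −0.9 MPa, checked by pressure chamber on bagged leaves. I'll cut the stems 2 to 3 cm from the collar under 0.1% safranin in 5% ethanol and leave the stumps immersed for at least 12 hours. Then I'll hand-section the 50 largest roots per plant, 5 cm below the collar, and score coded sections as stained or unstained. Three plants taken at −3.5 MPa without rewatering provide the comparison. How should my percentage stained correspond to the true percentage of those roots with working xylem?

If this count proved wrong, the first step to suspect would be the pull on the dye. Safranin moves down from the stump because root tissue has a water deficit, so fully hydrated roots could remain unstained despite having open xylem. Drying the washed plants to −0.9 MPa supplies that deficit. Filling the vessels as far as the section takes roughly a microlitre or less per root, whereas a root holding roughly 100 µl of water and short of a few percent can draw several microlitres. Drought-killed leaves could misreport the tension, but living bagged leaves should be a fair guide, and bare roots dry readily. The comparison plants pull harder, but a stained or unstained score only requires enough dye to arrive.

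The opposite error would be refilling of embolised vessels during the long immersion, which coded scoring could not detect. Vessels opened by the cut can fill by capillarity, but dye must then cross the crown's vessel junctions and travel 5 cm along a root. Gas-filled conduits obstruct that flow while the pull is strongest, and by the time the gas dissolves, much of the pull has gone. Safranin also binds to lignified walls, and diffusion covers only millimetres in 12 hours. A few false positives are plausible, but wholesale staining is unlikely.

Finally, new crown roots could enter the largest 50 and resemble repaired ones. With a lag after severe drought and growth of roughly 1 to 2 cm per day, few should reach 5 cm within 60 hours, and those would be recognisably white and unbranched.

The percentage stained should therefore approximate the true percentage of those roots with working xylem connected to the crown at that depth. It counts roots retaining at least one conducting pathway, so it should not be read as the percentage of hydraulic conductance recovered.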